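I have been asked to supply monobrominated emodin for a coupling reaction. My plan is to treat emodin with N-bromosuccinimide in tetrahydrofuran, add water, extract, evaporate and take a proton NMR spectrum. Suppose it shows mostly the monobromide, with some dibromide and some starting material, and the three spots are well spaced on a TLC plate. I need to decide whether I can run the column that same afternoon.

The substituent here is bromine, and nothing in the flask can sulfonate emodin. I would delay a column if this were the worked-up crude from emodin and oleum, where di- and trisulfonated products shed their extra groups in about three hours in acetonitrile/hexane at room temperature, leaving one monosulfonic acid. My dibromide has no sulfonic acid groups to shed, so that reason for waiting is absent. I will take the spectrum at face value, adjust the brominating agent next time if needed, and run the column that afternoon.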